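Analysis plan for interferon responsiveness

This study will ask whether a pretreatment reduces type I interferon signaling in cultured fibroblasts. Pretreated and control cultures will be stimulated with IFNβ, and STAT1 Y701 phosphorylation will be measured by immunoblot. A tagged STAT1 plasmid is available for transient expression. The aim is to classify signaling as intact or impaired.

The customary analysis compares stimulated bands from transfected cells, but these can contain interferon-independent phosphorylation that disguises impairment. Our primary outcome will therefore be endogenous phospho-Y701 in untransfected cultures, read alongside total STAT1 to account for abundance.

Before using the plasmid, we will blot both targets in untransfected, control-plasmid and STAT1-transfected cells, with and without one hour of IFNβ, in normal and IFNAR1-knockout backgrounds. A construct-specific band in untreated knockouts will indicate receptor-independent signal. High baseline and weak induction in normal cells will prompt lower expression and, because its benefit is uncertain, another check.

Why would a band appear without stimulation? STAT1 overexpression itself can cause phosphorylation without IFNAR1, and secreted interferon may add to it where the receptor is present. Why this occurs in one mouse fibroblast setting, known only from unquantified blots, while U3A and Huh-7 replicon cells report properly is unresolved.

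We will admit construct data only if signaling-competent cells show low baseline and clear induction. Otherwise, conclusions will rest on the primary outcome alone.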